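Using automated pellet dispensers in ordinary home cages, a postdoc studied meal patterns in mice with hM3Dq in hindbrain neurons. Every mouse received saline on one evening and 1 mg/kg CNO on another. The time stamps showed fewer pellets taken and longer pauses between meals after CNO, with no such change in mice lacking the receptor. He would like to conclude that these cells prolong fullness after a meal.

A dispenser records the same silence whether a mouse is full or cold and sluggish. At 1 mg/kg, CNO can excite hindbrain neurons enough to bring on a torpor-like state. Neither the crossover nor the receptor-free mice can rule that out, since the activation itself produces it.

He should repeat the recordings with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg in calorimetry cages, after three acclimation days and three baseline days. He needs body temperature before dosing and at 2 and 24 hours, plus hourly expenditure, calculated in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000 from gases in ml/h.

Meal patterns should then be analysed at the smallest effective dose that lowers neither measure. This could be some thirty times below his present dose, although thresholds probably differ between circuits. If the pauses always come with cooling, he should report both. A claim of fullness also requires testing conditioned taste avoidance. Meanwhile, he can report reduced feeding at 1 mg/kg, stating that general metabolic suppression remains possible.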